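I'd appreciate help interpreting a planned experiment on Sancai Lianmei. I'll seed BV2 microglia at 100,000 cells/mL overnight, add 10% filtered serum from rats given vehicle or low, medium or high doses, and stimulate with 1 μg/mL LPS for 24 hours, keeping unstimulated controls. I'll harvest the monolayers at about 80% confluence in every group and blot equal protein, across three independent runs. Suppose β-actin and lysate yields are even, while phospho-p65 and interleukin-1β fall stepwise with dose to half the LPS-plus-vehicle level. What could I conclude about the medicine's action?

What reaches your cells is whatever the rats absorbed and metabolised, plus any changes the treatment caused in their blood, minus anything lost during clotting and filtration. The active agent could therefore be a herbal constituent, a metabolite or a host factor such as corticosterone. Vehicle serum controls for ordinary serum effects, including LPS binding by lipoproteins. Treated serum would probably have to neutralise most of your generous 1 μg/mL LPS to halve the response, so simple sequestration is an unlikely explanation.

The next possible loss is the cells themselves, since dying microglia detach and leave with the medium. Toxicity sufficient to halve both signals should usually show as thinner monolayers or lower yields. With matched confluence, yield and actin, it is unlikely here.

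Interleukin-1β also has a route out of your sample. It is made as a roughly 31 kDa precursor, and the cleaved 17 kDa form is largely released, so a weaker lysate band could in principle mean more secretion. That would require the medicine to drive export of about half the pool. LPS alone generally produces little release from BV2 cells without a second inflammasome stimulus, and the parallel fall in phospho-p65 points to reduced production. Use a lysis buffer that extracts nuclei and contains phosphatase inhibitors, and blot total p65 to distinguish less phosphorylation from less protein.

Provided LPS raises both markers above the unstimulated controls, you could conclude that serum from Sancai Lianmei-treated rats dose-dependently dampens LPS-induced inflammatory activation in BV2 cells, lowering phospho-p65 and cellular interleukin-1β, presumably the precursor, by up to half. This is consistent with reduced NF-κB signalling. It would not identify the direct target, prove that the p65 change causes the cytokine change, or establish an effect on secretion or in the brain.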